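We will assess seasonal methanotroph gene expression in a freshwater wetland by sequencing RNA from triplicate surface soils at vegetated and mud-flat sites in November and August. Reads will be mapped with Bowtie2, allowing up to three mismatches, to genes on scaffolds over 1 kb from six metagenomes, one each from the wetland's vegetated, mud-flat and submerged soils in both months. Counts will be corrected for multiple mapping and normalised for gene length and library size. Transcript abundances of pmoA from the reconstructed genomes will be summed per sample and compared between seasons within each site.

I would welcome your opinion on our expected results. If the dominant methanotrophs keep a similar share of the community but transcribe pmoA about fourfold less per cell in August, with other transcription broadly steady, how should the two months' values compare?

Let's write down what our number tracks: the methanotrophs' share of cells, multiplied by their pmoA transcripts per cell, divided by the community's average transcripts per cell. We have held the first and last terms roughly steady, so the middle one sets the seasonal ratio.

Could August activity shift to methanotrophs missing from our reference? To mimic a fourfold fall, they would have to supply about three quarters of August's pmoA transcripts while contributing little in November. Our metagenomes cover both sites in both months, and the dominant organisms keep their share, so such a large hidden switch is unlikely. Allowing three mismatches also accommodates close variants, while summing pmoA makes ambiguous assignments among relatives largely irrelevant.

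Could falling pmoA shrink the denominator and mask the change? Even if it made up a generous 5% of November's reads, the total would fall by under 4%, turning a fourfold difference into about 3.85-fold.

We should therefore expect August's summed, normalised pmoA abundance to be roughly one quarter of November's at each site, a log2 change near −2. That reflects lower pmoA expression, although methane oxidation rates need not fall by the same factor.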